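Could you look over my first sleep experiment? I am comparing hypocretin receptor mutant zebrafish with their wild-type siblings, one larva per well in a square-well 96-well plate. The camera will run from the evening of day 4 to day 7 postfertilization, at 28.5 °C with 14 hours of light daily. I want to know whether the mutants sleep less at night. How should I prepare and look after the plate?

Seal the plate with clear optical adhesive film, the kind used for qPCR, and leave it closed throughout. Despite the apparent oxygen risk, larvae of this age show no evident harm. Open wells evaporate, so daily refilling lets salts build up, abruptly dilutes them, and disturbs the fish. Sealed larvae reportedly behave more robustly for longer, although the benefit is unquantified and steady salinity is an untested explanation.

1. Fill each occupied well to about the rim with embryo medium, roughly 650 µL.
2. Dry the rims, lay the film from one edge across, and press around every well.
3. Note and exclude wells with bubbles, which can confuse tracking. A pilot plate will tell you how many extra larvae to load.
4. Set movement thresholds through the film, checking against video in light and darkness.
5. Record without feeding or refilling, then exclude any new bubbles or leaks.

Score sleep as at least one minute of continuous inactivity. Wild types should remain vigorously active during the last day. If they fade, check their health, the temperature, and the seal.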